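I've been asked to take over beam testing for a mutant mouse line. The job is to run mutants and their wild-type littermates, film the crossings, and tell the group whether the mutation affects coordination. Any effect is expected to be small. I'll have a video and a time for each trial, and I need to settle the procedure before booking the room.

What would a normal time tell me? Only that the mouse got across promptly. In at least one mildly impaired line, animals that can't walk the beam often crawl it at about walking pace. So above all I need a record of how each mouse crosses.

I also need several beams, since a difference can turn up at 10 and 8 mm while escaping notice at 12 and 6. I'll train for two days, then film three trials on each of those four sizes on the third, widest first. That order tangles diameter with practice or tiredness, which I'll acknowledge.

I'll write the rules beforehand. Dragging the belly or clasping the sides will be a crawl, and falling, jumping or needing rescue will be a failure. Someone else can code the files so I assign walk, crawl or failure blind.

For each mouse and diameter, walking success is walks over all attempts. I'll split mice by whether they walk at least two of three trials and use Fisher's exact test, with 0.05/4 = 0.0125 as my threshold. Times and hindlimb slips will come from the central 70 cm of the 86 cm beam, listed by style.

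I can't assume my line hides its deficit, because labs see different things. Some crawling lines are slower and may slip more, and some deficits appear only or first on the narrowest beam. I'll tally crawls and failures at every size, then compare times on the same beam by genotype and by style.

That won't explain any crawling. Coordination is the likeliest reason, but fear, motivation or build could contribute. Before naming it, I'll weigh the mice and test strength and gait. A hanging wire and horizontal ladder will do, though they aren't proven better than alternatives. Ladder times and missteps can look normal too, so I'll examine step length, step timing and interlimb coordination.

If everyone walks even the hard beams, I'll use times and slips. If mutants are clearly slower or slip more, I'll keep those and add style. If they walk less but time normally, walking success goes up front.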